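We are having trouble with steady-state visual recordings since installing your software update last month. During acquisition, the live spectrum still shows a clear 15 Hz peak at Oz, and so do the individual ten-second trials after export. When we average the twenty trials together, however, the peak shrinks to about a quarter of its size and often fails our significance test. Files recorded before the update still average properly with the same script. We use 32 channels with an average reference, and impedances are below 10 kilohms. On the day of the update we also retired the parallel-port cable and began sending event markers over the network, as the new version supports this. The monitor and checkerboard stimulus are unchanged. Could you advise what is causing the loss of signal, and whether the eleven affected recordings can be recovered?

The likeliest cause is variable timing of the network markers, and your recordings should be recoverable for amplitude analysis. A 15 Hz cycle lasts only 67 ms, so errors of tens of milliseconds make trials cancel. Averaging twenty trials with random phases leaves about 22% of the amplitude, close to what you see.

To confirm this, compare the 15 Hz phase across trials. It should cluster in old files and scatter in new ones. Then record twenty trials with a photodiode on the screen, sending both network and parallel-port markers. If only the network markers wander against the photodiode, reconnect the cable until their timestamping and clock synchronisation are verified. If both wander, please send us that file and your version number, as the update itself may be responsible.

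For the eleven recordings, calculate each trial's amplitude spectrum and then average the spectra, which ignores phase. Test 15 Hz against about ten bins on either side, skipping the adjacent ones, because phase-based tests will still fail. This method has a higher noise floor, so reprocess any older comparison files the same way.

Absolute phase and latency can be recovered only with an independent timing record, such as stimulus logs that can be aligned to the EEG clock. Avoid aligning trials by their own 15 Hz phase, since that creates a peak even from noise.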